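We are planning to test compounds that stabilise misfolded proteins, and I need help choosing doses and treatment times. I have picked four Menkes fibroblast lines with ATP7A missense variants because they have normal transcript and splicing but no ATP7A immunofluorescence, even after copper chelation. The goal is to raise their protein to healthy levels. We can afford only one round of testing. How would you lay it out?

Blot the four untreated lines first, with equal protein loading alongside healthy and ATP7A-deleted cells, because they may already have healthy levels. Endogenous ATP7A is hard to see unless it collects in the trans-Golgi network. When RNA is normal, a blank image should suggest dispersed protein before destroyed protein, and your compounds might have no shortage to correct.

Take only lines with reduced Western bands into the dose and time series, and use band intensity as the readout. Move those with normal bands into a trafficking study, where the goal is restoring Golgi localisation.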